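**Atovaquone exposure schedules**

A quick look at a suspension that stays cloudy would suggest that a mutant bacteria-bursting enzyme is dead. Yet some such enzymes lag for an hour and then clear the suspension rapidly. Any test that lasts only as long as the normal version needs can mistake delay for incapacity.

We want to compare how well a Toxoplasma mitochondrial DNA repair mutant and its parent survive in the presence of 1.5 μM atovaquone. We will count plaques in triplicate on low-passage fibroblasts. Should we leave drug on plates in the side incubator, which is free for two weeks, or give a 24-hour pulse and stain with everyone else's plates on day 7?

The mutant under drug resembles the lagging enzyme, and an intact monolayer resembles the cloudy suspension. At day 7, continuous treatment could appear to have killed everything. That makes the pulse tempting, but it measures recovery after washout and would leave our question unanswered.

Use the side incubator. Repair mutants can survive continuous atovaquone and simply plaque too late for days 5–7. The timing below rests on one lineage, so watch the spare plates.

1. Let about 500 tachyzoites per well invade for 4–5 hours.
2. Replace the medium with drug or vehicle, and leave it on.
3. Look for clusters of healthy vacuoles in treated spares on days 5 and 7.
4. Fix separate vehicle plates at days 5–7.
5. Fix all main treated plates together at about day 12, counting small plaques too.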